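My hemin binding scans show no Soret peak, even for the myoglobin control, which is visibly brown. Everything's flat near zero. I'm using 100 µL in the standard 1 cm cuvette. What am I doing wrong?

The beam is almost certainly passing above your sample. In a standard cuvette, 100 µL is only 1 mm deep, while the beam usually sits 8.5 or 15 mm up.

1. Confirm this by scanning 2.5 to 3 mL of about 5 µM myoglobin against buffer. Metmyoglobin should give an absorbance near 0.8 at 409 nm.
2. For small samples, use a black-walled microcuvette rated for 100 µL or less that matches your instrument's beam height. A plate reader or NanoDrop also works, allowing for the shorter path.
3. If a full cuvette still reads flat, reblank with buffer alone, check that you're reading the right cell position, and make sure the visible lamp is on.

Keep your current samples, since they're probably fine to rescan.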